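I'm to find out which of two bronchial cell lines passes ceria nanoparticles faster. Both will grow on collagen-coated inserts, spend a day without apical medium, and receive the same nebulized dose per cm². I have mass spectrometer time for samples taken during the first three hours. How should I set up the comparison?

I'd be ranking two groups on an outcome that something besides transport could feed. Whichever group has more of such a side trait gets credit for the property under test. A wheat leaf's underside can look wetter than its top by infrared reflectance, probably because structure affects the reading too.

My side trait could be the liquid that each line maintains above itself. In alveolar lines its depth can differ severalfold after a day in air. A deeper layer dilutes particles and lengthens their journey, so I might wrongly call that line a slow transporter. For bronchial cells and ceria, this is only a suspicion.

So I'll measure depth at exposure time on about ten spare inserts per line, pipetting off the liquid without rinsing. Depth in µm is 10 × volume (µL) / area (cm²). Below about 10 µm, I'll use confocal imaging. After exposure I'll collect surface rinses, cells and basal medium separately, adding a 24-hour sample. If the deeper line holds particles on top and later catches up, I'll equalize depths and retest before crediting the cells.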